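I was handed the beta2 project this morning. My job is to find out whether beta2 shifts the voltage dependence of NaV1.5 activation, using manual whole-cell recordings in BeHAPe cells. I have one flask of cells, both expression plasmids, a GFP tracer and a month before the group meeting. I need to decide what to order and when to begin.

Most people would resuspend the cells in fresh medium and triturate until the clumps disappeared. In this line, both actions encourage blebs that can stop me sealing at all, and expressing beta2 will not rescue that. My priorities are conditioned medium and low shear.

The medium takes longest, so I will start today. I will grow cells to confluence in IMDM with 10% serum, wait another week, filter the medium at 0.22 µm and hold it at 4°C. Younger medium is an untested fallback. I also need 10 µm nylon mesh, since our 40 µm strainers would let clusters through.

Meanwhile, I will sort the larger, spontaneously arising diploids by forward and side scatter, avoiding Hoechst because it is toxic to them. I will reverse-transfect with GFP included, expecting roughly 30% green cells.

Twenty-four hours later, I will lift with Versene, wash and resuspend in conditioned medium, and go directly through the mesh, pipetting gently and seldom. The cells go sparsely into several 35 mm tissue-culture dishes in the same medium, at a few dilutions so that some stay isolated overnight. Coverslips would need a pilot.

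I will record 12–16 hours after replating, 24 at most, and within 36–48 hours of transfection. Only one dish goes into bath solution at a time. Sealing, stabilization and measurements must fit into about 30 minutes, perhaps for just one cell.

I will pick smooth, similarly fluorescent cells and use 1.5–2 MΩ pipettes. My limits are 5–10 pF capacitance, 1–12 nA current, access resistance under 6 MΩ and compensation over 90%. Because I am selecting on expression, current density cannot tell me about trafficking.

If blebs are everywhere, I will check medium, pipetting and bath time first. The support is qualitative, from one laboratory, and the relief is partial, so a pilot session will set my expected yield.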